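I nearly took it as settled that a neural network layer corresponds to a hearing region of the brain if it wins in separate groups of listeners. But the winner can change with the scoring method, since regression reweights the network's features and similarity analysis doesn't. Adding listeners under one method never reveals this.

My other reading concerned cancer survival. Two standard ways of quantifying a faintly expressed gene can rank the same patients differently and support different conclusions, possibly because assigning a handful of reads matters as much as the biology. In both cases, the stated uncertainty leaves out a step that was done only one way.

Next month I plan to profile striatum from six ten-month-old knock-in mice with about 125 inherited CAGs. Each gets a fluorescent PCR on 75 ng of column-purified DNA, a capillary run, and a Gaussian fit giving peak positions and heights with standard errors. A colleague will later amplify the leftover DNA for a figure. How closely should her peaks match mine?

My fitting errors take one PCR product as given, just as those analyses took a score or a quantification as given. Her traces will probably fall outside my intervals, in either direction, and some of my supposed populations may disappear. I could easily mistake that for a sample swap. The analogy has a limit, though: I needn't find a second method, because this variation appears on rerunning the same one.

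Even 10,000 genomes per tube don't make local expanded peaks hold their position or height between PCRs. Possibly very few long templates amplify, although the evidence is slim and the cause unresolved.

I'll pilot eight reactions on a few samples, then run at least three to five per mouse. After normalising each trace to total area, I'll match the fitted peaks and tabulate their means, standard deviations and number of appearances. If few recur, I'll give her the averaged distribution and expanded fraction to compare against.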